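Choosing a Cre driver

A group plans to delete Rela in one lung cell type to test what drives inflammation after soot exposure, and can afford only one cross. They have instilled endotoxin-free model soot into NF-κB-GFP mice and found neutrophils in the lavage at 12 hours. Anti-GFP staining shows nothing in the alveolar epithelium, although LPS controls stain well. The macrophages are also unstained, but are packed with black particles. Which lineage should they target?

A quick decision would drop the epithelium because it is unstained and choose macrophages because they contain soot. That could waste a year of breeding. Uptake is not activation, and after a mild sterile stimulus, reporter staining can be blank in every cell of an inflamed lung. LPS proves only that strong activation is visible. Poor sensitivity is the probable cause, although the evidence is narrow.

Choose the driver by qPCR of purified populations, which can come from wild-type mice.

1. Find the peak with whole-lung qPCR, lavage chemokines and neutrophil counts. Begin at 12 hours, as transcripts may largely fade by 24. Collect macrophages at 3 and 6 hours too.
2. Make at least four independent preparations each for soot, time-matched vehicle and LPS. A pool counts once.
3. Lavage, perfuse and digest with dispase. Separate the CD45-positive cells, deplete fibroblasts from the remainder, and verify type II cells by pro-surfactant protein C staining.
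4. Sort lavage macrophages or let them adhere for two hours, since contaminating neutrophils contribute Tnf and Il1b.
5. Measure Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. ΔCt is the target Ct minus the mean Ct of Actb and Hprt, and ΔΔCt is treated minus vehicle ΔCt for the same population. Report abundance, 2^(−ΔCt), and induction, 2^(−ΔΔCt).
6. Accept a population as responsive when several targets rise reproducibly, whatever its staining. Check those genes against the lavage chemokines.

Target the responding lineage, which for clean carbon may well be type II cells. If no fraction explains the whole-lung signal, consider cells lost in isolation, such as type I cells. Because transcripts only suggest NF-κB activity, confirm DNA binding in the chosen fraction before breeding. The knockout will then test whether those cells initiate the inflammation.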